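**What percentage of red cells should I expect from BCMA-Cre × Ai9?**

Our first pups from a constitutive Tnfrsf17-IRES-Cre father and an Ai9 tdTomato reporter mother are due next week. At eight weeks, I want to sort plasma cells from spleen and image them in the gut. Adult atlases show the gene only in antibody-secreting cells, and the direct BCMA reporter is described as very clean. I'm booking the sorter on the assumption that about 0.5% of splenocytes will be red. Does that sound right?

**Best answer**

Expect nearly all of them to be red, along with the gut epithelium and other organs. Your estimate is probably low by a hundredfold or more.

Tnfrsf17 switches on briefly in 4-cell and early 8-cell embryos and is off again in blastocysts. Once Cre removes the STOP cassette in those cells, all their descendants stay fluorescent. A direct reporter shows only recent expression, so it looks clean in adults regardless.

The ubiquitous pattern is known from just one line with a sensitive reporter, and the timing is inferred from embryo transcriptomes, so check your litter before breeding more. Compare blood and kidney from Cre-positive and Cre-negative reporter pups. Broad labeling confined to carriers suggests embryonic activity. Labeling without inherited Cre suggests germline recombination or, with Cre-bearing mothers, maternal carryover.

For your sort, use the direct reporter and confirm that the cells are CD138+TACI+. Next time you choose a driver, look up each stage separately from oocyte through early post-implantation, since pulses can also come after the blastocyst.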